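Why should DNA that gives no signal affect a test? The enzyme Cas12a finds its target more slowly amid unrelated DNA, probably because it lingers at partial matches. Both the number of decoys and the time spent on each seem to count. In general, an enzyme busy with invisible work has less capacity for the work we observe.

Exercise.

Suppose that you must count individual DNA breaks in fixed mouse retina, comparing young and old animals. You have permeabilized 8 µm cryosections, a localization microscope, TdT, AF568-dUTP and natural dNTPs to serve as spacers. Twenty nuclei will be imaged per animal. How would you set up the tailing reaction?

Solution. TdT corresponds to Cas12a, the dye nucleotide to the target, and natural nucleotides to the decoys. Unlike decoys, these are built into the product, and apparently much faster than the dye. Some tails therefore probably stay wholly dark. In fixed cells, ordinary TUNEL conditions miss breaks, and we should suspect that sections would also look too healthy.

Here we control the competitor's concentration. Begin with 50 µM dye-dUTP and only 10 µM total dNTPs, for about 12 hours at 37 °C in a dark, humid chamber. Because tissue may behave differently, vary dNTPs and time on adjacent sections. Seek a plateau in background-subtracted counts, with little signal when TdT is omitted.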